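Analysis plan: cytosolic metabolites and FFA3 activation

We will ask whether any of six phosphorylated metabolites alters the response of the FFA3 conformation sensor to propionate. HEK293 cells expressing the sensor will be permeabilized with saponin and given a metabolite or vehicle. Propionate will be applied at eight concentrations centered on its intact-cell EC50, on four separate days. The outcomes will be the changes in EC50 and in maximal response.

The concentration range rests on an intact-cell value, so we considered whether that value applies after saponin treatment. The concern arises with prostanoid receptors such as EP4, EP2 and TP, where disrupting HEK293-derived cells can weaken agonist potency roughly 5- to 30-fold. That outcome is not uniform across laboratories, and work on those receptors calls for a local comparison of intact and disrupted samples. FFA3, however, is a short-chain fatty acid receptor, and its sensor keeps its intact-cell EC50 in permeabilized cells. No additional range-finding is needed.

Each well's response will be expressed as the change from its own baseline, less the change in matching wells given no propionate. We will fit a four-parameter logistic curve for every condition on every day. Log EC50 and maximal response will be compared with the same day's vehicle values, treating days as the independent replicates and adjusting for six comparisons. Differences will be reported with confidence intervals.

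We will use the eight propionate concentrations as planned, centered on the intact-cell EC50.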